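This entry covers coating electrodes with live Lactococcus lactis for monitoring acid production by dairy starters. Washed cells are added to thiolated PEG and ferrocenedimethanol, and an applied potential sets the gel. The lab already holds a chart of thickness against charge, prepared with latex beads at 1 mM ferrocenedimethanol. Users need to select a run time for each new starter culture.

The chart was made with inert beads, whereas these coatings contain living cells. Cells probably reduce oxidized mediator, allowing charge to pass without building gel. For E. coli, growth is poor below about 2 mM. The mechanism is inferred, and the threshold for Lactococcus must be measured.

1. Start at 5 mM and +0.8 V with cells present, because oxidant delivery must exceed consumption before time helps. Do not rely on modest cell loading.
2. Label about 0.1% of the PEG fluorescently, so that empty gel is visible.
3. Test 0.5–5 mM for 10–120 s to locate the threshold. Hold the loading delay constant, since settling alters cell capture.
4. Rinse, image and plot thickness and cell count against Q = ∫I dt. Keep concentrations separate, because equal charges may yield very different coatings.
5. Raise the concentration if charge increases with little gel growth. Good gelation with beads under those conditions points to cell interference.
6. Select the run time last, safely above the threshold, where it actually controls thickness.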